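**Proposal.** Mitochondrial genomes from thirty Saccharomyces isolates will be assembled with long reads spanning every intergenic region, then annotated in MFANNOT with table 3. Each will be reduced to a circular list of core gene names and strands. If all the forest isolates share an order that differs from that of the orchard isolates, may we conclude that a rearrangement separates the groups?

**Review.** Misjoined contigs are the obvious objection, but the spanning reads answer it.

I also considered that the code setting influences where features are placed, since a loose rule for recognising their ends can stretch them. Under table 3, MFANNOT accepts upstream AUA codons as starts and lengthens many genes. Work that needs accurate 5′ ends therefore takes coordinates from table 4 and translates separately with table 3.

That error may well occur here, but it can only mislead an analysis that uses the boundaries or the sequence within them. This one uses names, order and strand. An in-frame extension neither carries a gene past its neighbour nor reverses it. The proposed result would support a rearrangement, and the table 3 run can proceed as written.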